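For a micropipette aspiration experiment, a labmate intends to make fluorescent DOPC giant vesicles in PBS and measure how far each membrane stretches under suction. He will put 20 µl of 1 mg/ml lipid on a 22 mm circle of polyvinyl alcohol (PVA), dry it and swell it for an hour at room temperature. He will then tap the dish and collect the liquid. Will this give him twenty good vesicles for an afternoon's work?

He is likely to spend that afternoon searching through clusters. Tapping suits low-salt Tris, where DOPC grows on PVA as separate, closed spheres. In PBS it grows as crowded domes joined to the film, and tapping knocks them off in packed masses, whereas aspiration needs a vesicle that touches nothing else.

The essential revision is to leave the dish still and gently pipette 200 µl of buffer up and down just above the surface. He should also stay away from the sonic bath, where even a few seconds increases tubules and attached debris.

Alongside that change, he should cut the load to 5 µl of his stock, spread uniformly with a microsyringe. How much the smaller load achieves alone is less clear, so it cannot stand in for pipetting. Together they give free vesicles of about 10–100 µm with no visible defects.

I recommend going ahead with the lighter film and the pipette harvest, then using a cut tip to transfer the vesicles into a chamber coated with 3 mg/ml beta-casein.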